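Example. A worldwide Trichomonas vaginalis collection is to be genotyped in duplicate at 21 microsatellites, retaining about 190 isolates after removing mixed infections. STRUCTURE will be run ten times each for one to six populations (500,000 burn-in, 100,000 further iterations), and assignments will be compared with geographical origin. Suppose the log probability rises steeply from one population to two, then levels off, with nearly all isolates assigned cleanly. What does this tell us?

The first consideration is whether the model could have manufactured the split. STRUCTURE seeks groups within which loci are approximately independent, whereas Trichomonas vaginalis multiplies clonally, whatever genetic exchange also occurs. Repeated sampling of a clone can therefore create an apparent population, and a smooth geographical gradient can be cut into artificial blocks.

For those effects to explain this result, a few near-identical genotypes would have to dominate the collection, or the sampling would have to capture mainly the two ends of a gradient. Neither is especially likely among about 190 isolates collected worldwide. Many unrelated clonal lineages would tend to keep improving the fit as groups were added, a gradient would leave many intermediate assignments, and an unstructured population would give little gain and ambiguous memberships. A steep gain followed by a plateau, with clean assignments across 21 loci, instead requires consistent allele-frequency differences at many markers. Collapsing identical genotypes and viewing a principal coordinates plot would provide simple corroboration without the same model assumptions, and the split should survive both.

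A second concern is that the strongest division can conceal finer ones. This limits how literally the number two should be taken, but the plateau suggests that any subdivision is much weaker than the main split and does not undermine it.

The result therefore supports two well-differentiated genetic types of T. vaginalis, with few intermediates among the retained isolates. Whether they are geographical is answered by the planned comparison with origin: both types occurring across regions would indicate widespread, coexisting lineages, while segregation by region would indicate geographical structure. The clustering alone does not establish separate species or any difference in virulence or drug response.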